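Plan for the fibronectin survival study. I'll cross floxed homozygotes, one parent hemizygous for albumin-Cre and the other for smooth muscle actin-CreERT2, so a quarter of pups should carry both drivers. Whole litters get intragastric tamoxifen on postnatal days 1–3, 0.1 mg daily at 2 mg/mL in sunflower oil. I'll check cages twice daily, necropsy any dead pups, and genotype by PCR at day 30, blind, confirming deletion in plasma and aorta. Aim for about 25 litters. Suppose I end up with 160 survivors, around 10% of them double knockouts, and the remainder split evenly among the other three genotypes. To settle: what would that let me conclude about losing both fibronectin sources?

Let's put the numbers up first. We have 16 double knockouts and about 48 in each other group. Those groups imply that roughly 48 doubles were conceived, so about 32 are missing and relative survival is around one third. That is far beyond ordinary sampling noise.

Counting survivors works for genotypes that are transmitted equally and identified reliably. Do ours qualify? Each driver comes from a different parent, so linkage cannot distort the expected quarter. The three even classes also argue against poor transmission of either driver, or appreciable lethality from either deletion alone.

Next, we are using tamoxifen in fragile newborns. Could dosing kill them? Some, perhaps, but every genotype gets the same 50 µL, and the smooth muscle single knockouts also experience activated CreERT2. Toxicity would have to kill two thirds of the doubles while sparing both single-driver groups, which is much less plausible than an effect of losing both fibronectin sources.

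Finally, a day-30 census doesn't date the deaths. Since smooth muscle deletion is induced after birth, postnatal loss is likeliest. We can confirm that with birth counts and by genotyping carcasses, remembering that mothers eat some.

So, with deletion confirmed, we can conclude that losing both sources substantially reduces survival to day 30, while either source alone largely suffices. That supports overlapping roles for liver-derived fibronectin and fibronectin from smooth muscle actin-expressing cells. We can't yet assign a vascular cause of death, and the surviving doubles may partly reflect incomplete deletion.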